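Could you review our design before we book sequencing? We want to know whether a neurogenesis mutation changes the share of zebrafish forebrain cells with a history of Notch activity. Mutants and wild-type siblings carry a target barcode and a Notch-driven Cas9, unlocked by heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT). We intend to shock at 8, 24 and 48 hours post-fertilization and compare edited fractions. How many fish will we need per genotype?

Settle the induction before estimating numbers. Three distant shocks do little better than one, which edits roughly 20% of barcodes, probably because each brief supply of CreERT2 unlocks few cells. Your comparison would miss much of the Notch history. Dense pulsing can yield roughly 80% with no evident rise in deaths.

Keep the 8-hour shock, at 37°C for 35 minutes, and follow it with overnight 10 µM 4-OHT at 28.5°C. At 24 hours, distribute embryos singly into PCR tubes holding 100 µl of that solution. Cycle them 16 times between 37°C (25 minutes) and 28.5°C (45 minutes), with lid heat disabled and fresh drug after cycle four. At about 48 hours, finish with four hours in dishes of drug and wash.

These expectations rest on few animals, so pilot both genotypes, including single-shock and no-drug cycled controls, and score survival to day six. Calculate your sample size from the fish-to-fish variance in sequenced editing.

Larger deletions may leave about a fifth of barcodes unmappable. Preserve short fragments and report that loss for each genotype.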